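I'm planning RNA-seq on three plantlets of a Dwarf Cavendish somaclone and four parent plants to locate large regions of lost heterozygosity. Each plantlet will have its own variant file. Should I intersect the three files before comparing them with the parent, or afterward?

Skip the intersection, which belongs with cultivar point markers. Cultured plantlets can carry different large losses, and one that retains the alleles erases a change present in most of the line. This is known for one chromosome in one triploid banana line.

Using well-covered sites heterozygous in all four parents, plot newly homozygous sites for each plantlet separately. Keep clusters spanning adjacent genes, even in one file. Then genotype DNA from dozens of plantlets for prevalence. Since plants can be chimeric, test several organs in a few, with parent controls.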